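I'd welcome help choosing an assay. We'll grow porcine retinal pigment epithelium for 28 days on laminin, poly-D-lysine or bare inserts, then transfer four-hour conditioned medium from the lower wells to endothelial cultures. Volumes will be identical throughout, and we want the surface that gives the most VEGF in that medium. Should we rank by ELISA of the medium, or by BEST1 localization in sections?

You'll be sampling beyond a layer that differs among groups, so what you recover might understate what the cells release. Coatings may retain VEGF, which is one possible reason that four-hour ratios can hide good polarity. For a polarity ranking, I'd recommend BEST1.

But you want to know how much VEGF ends up in the liquid you transfer. Any that stays in the coating is equally unavailable to the ELISA and to your endothelial cells, so trapping cannot make that ranking wrong. Use the ELISA on lower-well medium at four hours, and pick the surface with the highest mean concentration across donors.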